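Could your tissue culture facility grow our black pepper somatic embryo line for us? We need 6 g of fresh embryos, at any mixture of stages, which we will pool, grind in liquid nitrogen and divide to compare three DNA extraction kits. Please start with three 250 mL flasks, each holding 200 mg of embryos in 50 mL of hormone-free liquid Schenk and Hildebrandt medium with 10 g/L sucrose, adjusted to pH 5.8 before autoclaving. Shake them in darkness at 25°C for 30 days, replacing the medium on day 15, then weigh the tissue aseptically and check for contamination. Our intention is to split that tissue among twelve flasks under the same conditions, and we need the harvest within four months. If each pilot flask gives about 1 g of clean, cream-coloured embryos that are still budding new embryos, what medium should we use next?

Your pilot would have grown fivefold in thirty days, leaving about 3 g in hand. That is enough to start twelve flasks at the original 200 mg each, with some over. Another fivefold increase would give you 12 g at around day 60, twice what you need in half the time allowed. Those flasks only have to multiply their tissue two and a half times to meet your target.

Could the weight be flattering the culture? Medium clings to embryos, and tissue grown in liquid can swell with water without adding many cells, which would mean less DNA per gram. However, liquid on drained tissue is unlikely to explain an extra 800 mg per flask, and continued budding is separate evidence that cells are dividing. The contamination check makes microbial mass unlikely, while the cream colour argues against much dying or phenolic browning.

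With no hormones and fairly little sugar, you might also wonder whether the line will keep multiplying. Embryos that still bud after a month and a medium change are probably not depending on anything carried over from an earlier medium. Each new flask will have the same sugar supply for the same amount of tissue, and because we are adding flasks of the same size, aeration will not change either. Some embryos may mature or germinate, but you accept any stage, and grinding one well-mixed pool gives all three kits the same material.

More sucrose or an auxin might increase the yield, but either could also change development or encourage callus or browning. We would need another pilot to find out, all for tissue you have no use for. Growth does vary between passages, so I would not promise the full 12 g, but I am confident of 6 g, particularly with time for another cycle.

We should stay with hormone-free Schenk and Hildebrandt medium containing 10 g/L sucrose at pH 5.8, replace it on day 15 as before, and expect to harvest at about two months.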